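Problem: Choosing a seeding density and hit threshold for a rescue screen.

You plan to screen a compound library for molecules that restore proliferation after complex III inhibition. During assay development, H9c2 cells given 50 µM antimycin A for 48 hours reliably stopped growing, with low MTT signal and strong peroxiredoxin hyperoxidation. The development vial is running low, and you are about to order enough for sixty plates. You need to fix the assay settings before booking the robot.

First establish that the arrest survives a change of lot. Antimycin is a fermentation product of variable composition. A replacement may leave H9c2 cultures almost as dense as controls while producing the same hyperoxidation, leaving your screen nothing to rescue. Neither the high dose nor reliable results from one vial protect against this.

1. Reserve the remaining material and record its lot number. Assemble about three distinct lots from at least two suppliers, including a sample of the intended bulk lot.
2. Put every lot and vehicle into each independent pilot, with doses ranging up to 50 µM. Seed sparsely enough that freely growing cells will not become overconfluent.
3. Verify by oxygen consumption that inhibition lasts the full 48 hours.
4. Use one serum batch throughout, then confirm in a second, because serum can alter sensitivity.
5. Count nuclei at dosing and harvest, and measure EdU incorporation. Calculate doublings as log2(final count/initial count), then subtract vehicle doublings for each lot separately. MTT can hide modest losses because antimycin enlarges these cells.
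6. Stain with Annexin V/7-AAD, since caspase-3 and TUNEL assays can miss mild death.
7. Probe ATF4, CHOP and HO-1 for all lots on one blot. Unusually strong induction by one lot is a warning, although there is no validated cutoff.

Proceed if all lots arrest growth at doses that block respiration, preferably with confirmation by myxothiazol. Then set density and threshold using the lot you will screen with.

If any lot allows division despite continuous blockade, report the disagreement and rethink the screen. Buying more of the arresting lot could yield hits against an activity other than complex III inhibition.

The supporting evidence is narrow. It does not show how often lots differ, why they do, or whether lower doses help, so let your own pilot decide.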